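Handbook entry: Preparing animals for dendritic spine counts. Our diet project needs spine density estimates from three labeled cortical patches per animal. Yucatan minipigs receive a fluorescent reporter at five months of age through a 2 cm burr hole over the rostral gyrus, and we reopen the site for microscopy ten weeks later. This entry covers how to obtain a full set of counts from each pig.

1. Inject all three patches in the half of the hole nearest the midline. Skull remodeling buries lateral cortex within roughly one to three months, while medial cortex stays visible.
2. Space them front to back, clear of the sagittal sinus and its veins, because spreading sideways risks losing counts.
3. Before excluding a missing patch, extend the hole laterally and check fluorescence, since labeled dendrites may lie under bone.
4. Record distances from patch to rim at both surgeries, because the evidence is qualitative and no safe margin is established.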